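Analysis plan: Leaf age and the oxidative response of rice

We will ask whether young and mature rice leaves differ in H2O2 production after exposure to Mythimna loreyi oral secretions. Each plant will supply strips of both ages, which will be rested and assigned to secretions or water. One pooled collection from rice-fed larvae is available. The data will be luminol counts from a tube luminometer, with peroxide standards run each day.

**Material.** Only dialyzed secretions will enter the main comparison. Crude material dims luminol even at 1:500 and could make both ages appear unresponsive. Heating is unlikely to correct this, and extra dilution would weaken elicitation. Clarified, unheated secretions will therefore be dialyzed against cold water at a 3.5 kDa cut-off. The retained fraction will be applied at 1:100, scaled for any volume gain.

**Acceptance check.** Because the inhibitor is unidentified and the evidence narrow, we will verify our batch. Water and working-strength crude and dialyzed secretions will be read without tissue, with and without 2 µM H2O2, after five minutes. Recovery is the spike's signal gain in the sample divided by its gain in water. Dialyzed values well below one will prompt further dialysis and matched standards. We will then confirm activity on leaves.

**Outcome.** Pretreatment concentrations will be subtracted from those at one, three and five hours. After subtracting the corresponding water-control changes, we will compare ages within plants.

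**Scope.** Inferences will concern high-molecular-weight elicitors, as smaller ones may leave during dialysis.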